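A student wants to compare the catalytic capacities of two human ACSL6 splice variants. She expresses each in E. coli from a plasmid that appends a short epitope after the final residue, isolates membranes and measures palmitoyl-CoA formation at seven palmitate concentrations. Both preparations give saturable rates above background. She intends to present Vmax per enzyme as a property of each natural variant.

**1. Do her curves establish the capacities of the natural variants?**

They do not. Human ACSL6 with a short C-terminal tag can be about ten times slower per enzyme than with an N-terminal tag, yet still give orderly kinetics. Its small C-terminal domain has to close onto the main domain, and extra residues probably interfere. Her values could be far too low, as could literature values from similar constructs.

**2. How should she obtain better values?**

Above all, she should restore the native C-terminus. Each new construct should contain a start codon, six histidines, a short linker and the entire protein, followed directly by a stop codon. The N-terminal segment must stay, because removing it can itself alter kinetics.

She also needs untagged variants, empty vector and her original constructs. Each gets its own culture, since C-terminally tagged ACSL6 can suppress a co-expressed active enzyme. She should quantify them all with one ACSL6 antibody recognizing a shared region, counting the monomer near 70 kDa and the dimer near 140 kDa, which survives mild SDS treatment.

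Triton X-100 should stay near 0.1 mM, because about 1 mM halves activity. She should titrate ATP within 1–20 mM and convert less than 20% of the substrate. She then calculates specific activity as (sample rate − empty-vector rate) / ACSL6 amount and fits Vmax and Km for every construct.

**3. Could she simply multiply her old values by ten?**

No, because that rough figure has thin support, may reflect changes in either Vmax or Km, and need not apply to both variants. Findings also differ between laboratories. She must measure the effect herself and check that the N-terminally tagged parameters match the untagged ones, since that tag is not proven harmless either. If they differ, she should use the untagged values, especially for conclusions about tissue.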